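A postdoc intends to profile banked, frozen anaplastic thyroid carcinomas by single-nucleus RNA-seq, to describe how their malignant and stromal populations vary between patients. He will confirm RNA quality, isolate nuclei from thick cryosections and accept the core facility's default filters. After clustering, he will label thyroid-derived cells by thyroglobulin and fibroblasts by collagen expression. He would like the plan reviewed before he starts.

The most important change concerns the default mitochondrial filter. Nuclear pipelines usually stop at about 5%, on the grounds that nuclei contain no mitochondria. Yet in some anaplastic thyroid carcinomas, most nuclei fall into a high-mitochondrial cluster despite intact RNA and reasonable gene counts. That cluster mixes microenvironment nuclei with epithelial-derived ones, which are likely to be malignant and can be rare elsewhere. His plan could strip much of the cancer from certain patients and present the loss as biological variation.

The signal is also present in tissue sections that have never undergone nuclear isolation. It may come from cell death in the tumor or from viable, mitochondria-rich tissue. Real nuclei are at risk in either case, so I recommend these steps.

1. Select blocks with an RNA integrity number of at least 7, and apply ambient RNA correction and doublet removal to the data.
2. Leave the count and gene thresholds as they are, but accept up to 50% mitochondrial UMIs. This preserves the cluster, although its merits relative to lower ceilings remain unmeasured.
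3. Run SCTransform with mitochondrial percentage regressed out, then cluster. The high-mitochondrial group may well remain distinct.
4. Subcluster that group and identify each part with several markers. Thyroglobulin and collagen alone will mislead him, because ambient thyroglobulin can make other cells look thyroid-derived and anaplastic cells can resemble fibroblasts.
5. Inspect gene counts and intronic reads in every subcluster. Remove only material that is low in both and has no clear lineage.
6. Annotate the retained nuclei by lineage with the tag "high-mitochondrial," and avoid calling them dying.

He can use 5% for a tumor where it trims only debris or a small tail resembling the retained nuclei, or for a clean repeat preparation from adjacent sections that recovers the same populations. For all the others, he should proceed at 50%.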